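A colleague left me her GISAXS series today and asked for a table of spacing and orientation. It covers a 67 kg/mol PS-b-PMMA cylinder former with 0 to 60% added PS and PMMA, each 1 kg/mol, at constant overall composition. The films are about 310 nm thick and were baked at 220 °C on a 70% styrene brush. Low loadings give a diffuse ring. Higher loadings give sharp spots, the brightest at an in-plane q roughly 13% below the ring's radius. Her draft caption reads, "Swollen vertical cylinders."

Patterns like these arise when randomly oriented cylinders settle parallel to the substrate. The ring at q* breaks into spots, and the first-order spots 30° above the film plane have an in-plane component of (√3/2)q*. Feeding that into 2π/q inflates the period by about 15% with no swelling at all.

I see why she wrote "vertical," since neat cylinders would stand on this brush. With so much short homopolymer, though, I should expect the reverse. Chain ends favor a hard wall, so the additives probably concentrate there, and horizontal cylinders let PS cover the PS-rich brush. Lamellae would mostly stand, because lying flat would exclude too much PMMA homopolymer. Sharper spots tell me only that order improved.

For the table, I will trace q* from the ring through each successive loading, divide the brightest in-plane position by it, and mark ratios near 0.87 as horizontal. Spacings will come from q* itself. The wall explanation is unproven, but I can verify the orientation, so I will request cross-sectional SEM before we rewrite the caption.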